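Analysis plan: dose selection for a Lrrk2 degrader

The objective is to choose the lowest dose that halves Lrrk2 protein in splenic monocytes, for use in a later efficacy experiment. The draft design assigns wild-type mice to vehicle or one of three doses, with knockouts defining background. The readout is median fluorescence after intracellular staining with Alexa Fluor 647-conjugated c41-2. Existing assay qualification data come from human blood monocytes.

The assay was qualified in human cells, yet cultured mouse macrophages have only about a fifth as much target as their human counterparts. Vehicle-treated wild types may already sit at knockout background. Percentage depletion would then have a denominator near zero, and noise would select the dose. Substituting clones would probably leave this unchanged.

We will therefore dose BAC transgenics carrying unmutated mouse Lrrk2 with its own promoter (JAX 012466), whose macrophages have approximately human abundance. Every run will include knockouts.

As the approach has little independent confirmation, a spleen pilot will titrate the antibody across transgenics, knockouts and nontransgenic littermates. Dosing will begin only once transgenic live CD45-positive, CD11b-positive cells separate clearly from knockout cells. Littermates that overlap knockouts will be recorded as below detection.

Each animal's specific signal, S, will be its monocyte median minus the same-run knockout monocyte median. Percentage depletion will be 100 × (1 − mean treated S / mean vehicle S). The lowest dose reaching 50% will advance provisionally. Because it was chosen under overexpression, we will check it by immunoblotting sorted cells from dosed wild types.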